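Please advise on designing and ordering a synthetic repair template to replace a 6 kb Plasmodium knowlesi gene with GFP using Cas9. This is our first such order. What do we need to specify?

Order a sequence-verified plasmid containing GFP between two homology arms, then amplify or excise the donor. Specify the following:

- Use 800 to 1,000 bp arms matching your strain and flanking the deletion, because short arms work poorly far from the cut.
- Put GFP, with a stop codon, at the native start codon, keeping the promoter and terminator. Weakly expressed genes may need a stronger promoter.
- Exclude intact guide targets, so choose your guide first. One good central guide should be enough, since arms this long largely make up for being 3 kb from the cut. Keep a guide just inside each deletion boundary as a fallback if editing is poor.
- Add unique restriction sites outside the arms.
- Forbid codon optimisation of the arms.

If the vendor rejects AT-rich arms, amplify them from genomic DNA rather than shortening them, and join them to GFP yourself. Before ordering, check that the gene is dispensable in blood stages.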